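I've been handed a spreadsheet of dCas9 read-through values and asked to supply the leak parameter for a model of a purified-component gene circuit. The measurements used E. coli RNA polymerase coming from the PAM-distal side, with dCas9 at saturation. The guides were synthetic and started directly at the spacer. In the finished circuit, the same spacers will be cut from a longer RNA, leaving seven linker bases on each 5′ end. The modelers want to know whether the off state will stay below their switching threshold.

These values arise from collisions in which polymerase rezips the DNA bubble and lifts the guide away, starting at its 5′ end. Each value therefore belongs to a particular guide end, and the circuit will use a different one.

Copying the numbers across would probably understate the leak. An unpaired 5′ tail lets more polymerase through, likely by giving RNA–DNA separation a start. Saturating dCas9 won't rescue the prediction, because the loss happens after binding.

I'll first check whether the linker can pair with each target's displaced strand. If it can't, I'll treat the spreadsheet as optimistic. I can't just apply a multiplier, since the evidence is slim and the length dependence is unknown. I'll have the exact processed guides measured beside the plain ones, at one chase time and the circuit's GreB level, and give the modelers the processed guides' corrected read-through.

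If that crosses their threshold, I'll propose replacing the leftover bases with a six- or seven-base inverted repeat that pairs with the displaced strand and bridges the bubble. That version needs measuring against both others.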